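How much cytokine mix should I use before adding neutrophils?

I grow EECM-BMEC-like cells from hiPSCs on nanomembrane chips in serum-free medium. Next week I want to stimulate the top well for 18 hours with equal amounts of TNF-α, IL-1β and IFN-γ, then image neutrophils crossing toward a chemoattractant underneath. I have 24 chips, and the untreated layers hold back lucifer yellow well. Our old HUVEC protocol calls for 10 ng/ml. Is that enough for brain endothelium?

It is probably about a thousand times more than you need. Overnight, this mixture activates these cells at around 10 pg/ml per cytokine, breaks most barriers at 25 pg/ml and removes cells at 50 to 100 pg/ml. With the HUVEC recipe, your neutrophils could be crossing bare membrane, and large gaps might erase the attractant gradient. Spend this batch on finding the dose.

1. Treat three chips each with 0, 1, 10, 25, 50 and 100 pg/ml for your 18 hours. Keep the lowest dose, since even that can raise transmigration substantially.
2. Look over each entire membrane by phase contrast while the cells are alive. Note whether gaps are smaller or larger than one cell. If you first see them after fixation, you may blame the staining.
3. Run lucifer yellow for one hour, since a complete-looking sheet can leak. Calculate Ps = Ct·V/(Ci·t·A), where Ct and V are the collected concentration and volume, Ci is input concentration, t is time and A is membrane area. Measure Pm on coated chips without cells, then use 1/Pe = 1/Ps − 1/Pm.
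4. Express Pe in 10⁻³ cm/min. Call values up to 0.6 tight, 0.6 to 1.5 leaky and anything higher disrupted, checking that controls sit near 0.4. List unmeasurable chips too, or you will understate the damage.
5. Stain ICAM-1, normalize it to that day's controls and count nuclei. A rise of roughly half is reasonable at a useful dose.
6. Choose a dose that activates while preserving coverage, probably 10 pg/ml. Save 25 pg/ml for questions about breakdown.

Keep dosing from the top, because basal stimulation gives less transmigration in monocultures. Adding pericytes is unlikely to let you dose higher. This guidance rests on a single line and platform, so repeat the series if you change lines, add serum or flow, or use one cytokine alone.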